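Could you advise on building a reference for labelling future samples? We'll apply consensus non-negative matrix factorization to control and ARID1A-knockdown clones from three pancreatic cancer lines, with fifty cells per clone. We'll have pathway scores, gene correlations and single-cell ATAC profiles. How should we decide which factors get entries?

Admission is the delicate step, because criteria suited to ordinary cases shut out unusual real ones. When gut bacteria are sorted for binding to a protein, requiring detection in the starting sample discards rare true binders. Requiring a pathway or matching genes could similarly leave your reference blind to a common knockdown response.

A recurrent factor with no enrichment and little coexpression can reflect variability, probably from cells derepressing different genes. Compare such factors with thirty refits of gene-wise shuffled data, looking for less similarity among high-usage cells and a stronger link to clone dispersion. Match depth, and check whether usage rises with ATAC peak entropy. Where these agree, enter the factor as a variability axis without a shared state, and identify it across lines by those properties, since its genes may differ.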